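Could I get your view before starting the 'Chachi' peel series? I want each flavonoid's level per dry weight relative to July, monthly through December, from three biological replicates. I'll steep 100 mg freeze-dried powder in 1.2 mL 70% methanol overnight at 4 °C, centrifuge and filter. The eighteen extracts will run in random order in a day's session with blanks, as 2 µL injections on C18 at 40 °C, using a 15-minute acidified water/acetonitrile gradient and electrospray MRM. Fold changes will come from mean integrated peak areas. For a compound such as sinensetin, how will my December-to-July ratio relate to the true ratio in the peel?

Your December-to-July ratio should be a good estimate of the true ratio per dry weight, within the scatter of your three replicates. If sinensetin really halves, you should get about 0.5.

Peak area is the amount in the peel multiplied by the fraction extracted and the instrument's response to that compound. You are comparing sinensetin with itself, in the same tissue, using the same dry mass, solvent volume and injection. Within the linear range, those factors largely cancel, so you do not need an absolute calibration to get a fold change.

I do ask myself whether the response could drift over the session, since electrospray sensitivity can wander. But eighteen 15-minute gradients, with re-equilibration and blanks, come to roughly six to eight hours, and over that time I would expect a change of perhaps several percent to ten percent. To create a seasonal pattern, it would also have to line up with harvest month, and your random order works against that. It will mostly add a little scatter, which averaging three injections reduces further. Retention should barely move on a thermostatted column, and a small shift does not change the area of a peak you integrate on its own MRM transition.

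So run the series as planned. Divide each month's mean area by July's, compound by compound, and show the individual replicates with an interval calculated on the log scale.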